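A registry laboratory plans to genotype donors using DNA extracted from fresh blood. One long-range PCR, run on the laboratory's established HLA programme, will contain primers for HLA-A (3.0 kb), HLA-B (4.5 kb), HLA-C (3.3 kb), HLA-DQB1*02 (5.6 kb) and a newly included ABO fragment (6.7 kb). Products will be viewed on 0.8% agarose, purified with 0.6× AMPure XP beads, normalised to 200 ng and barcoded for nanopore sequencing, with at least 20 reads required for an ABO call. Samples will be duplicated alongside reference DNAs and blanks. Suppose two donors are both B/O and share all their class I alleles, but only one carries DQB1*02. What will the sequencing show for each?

Let's start with what the sequencer responds to: individual DNA molecules, which we assign to genes by their sequence. The 5.6 and 6.7 kb products might sit close together on the gel, but their reads cannot reasonably be confused. Because we load a fixed 200 ng, each product's read count reflects its share of the mixture.

Could the new ABO fragment take over and suppress HLA? It shares polymerase and nucleotides, but it would need a sustained advantage per cycle to push the other products below useful depth. As the longest target, it is more likely to be the weakest. We should therefore ask whether ABO could disappear, especially when DQB1*02 adds another competitor. A programme that already copies 5.6 kb needs only about 20% more reach, fresh blood supplies long templates, and 0.6× beads retain all these sizes. Going from four products to five should change the shares modestly. As a rough illustration, even 2% of 5,000 reads gives us 100 ABO reads, comfortably above the threshold.

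Now suppose DQB1*02 is absent. Its primers should make no matching product, which is also what a failed amplification would look like. The class I reads show that the tube worked, the longer ABO product shows that the template was intact enough, and a positive reference checks the DQB1*02 primers. Any stray reads from barcode misassignment should be far fewer than a carrier's.

We therefore expect both donors to type as B/O, with roughly comparable numbers of B and O reads, and to show identical HLA-A, HLA-B and HLA-C alleles. Only the carrier should have substantial 5.6 kb DQB1*02 coverage, while the other donor has none or a trace. The carrier may have somewhat fewer reads at the shared loci, but the calls should be the same.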